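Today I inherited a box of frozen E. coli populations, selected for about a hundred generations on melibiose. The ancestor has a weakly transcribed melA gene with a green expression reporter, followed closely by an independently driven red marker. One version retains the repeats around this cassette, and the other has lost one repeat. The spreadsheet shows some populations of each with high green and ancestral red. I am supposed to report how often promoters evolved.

The standard move is to count every green-only population as a promoter mutant, but that assumes red is always copied along with melA. Red earns the cell nothing, so a duplication stopping short of it still wins. I cannot exempt the repeat-deleted strain either. Rarer, repeat-independent duplications remain and could account for most of its green-only class.

So I need melA dosage above all. I will streak each candidate, take a bright and an ancestral-looking colony, and limit unselected growth because arrays shrink. After checking that primer efficiencies are near 100%, I will compare melA with a remote single-copy locus by qPCR. Subtracting the ancestor's target-minus-reference Ct from each clone's gives ΔΔCt, and 2^(−ΔΔCt) gives copies. Ancestral replicates will set my single-copy range.

I will also sequence those promoters and divide the background-corrected green increase, measured in nonselective medium, by dosage. Extra copies with a ratio around one point to amplification alone, while a clearly larger ratio suggests a mutation too. Single-copy clones with unchanged promoters stay unassigned. Reconstruction will confirm promoter changes, and junction sequencing will show where duplications end.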